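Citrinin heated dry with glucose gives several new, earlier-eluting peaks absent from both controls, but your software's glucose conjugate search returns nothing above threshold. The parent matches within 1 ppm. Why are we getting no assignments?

Most likely the search assumes intact citrinin plus glucose minus water (+162.0528), whereas citrinin's glucose conjugates also lose CO2 on heating, leaving only traces of the intact ester. They would be missed however good the mass accuracy.

Add decarboxycitrinin (protonated, m/z 207.1016) as a second parent, allowing one or two hexoses and up to three extra water losses. Start by extracting m/z 369.1544 and its dehydrated form, 351.1438, at 5 ppm. Expect several isomers, with 351 usually stronger after dry heating with glucose, and little or nothing at 413.1442 for the intact conjugate.

The next possibility is that the ions aren't the species you searched for. Sugar conjugates often appear as sodium or ammonium adducts, or formate adducts in negative mode, and can lose the sugar in the source. Enable those adducts and soften the source conditions. If the expected ions are already in the raw data, lower the intensity and score thresholds.

The quickest way to distinguish these is to read the background-subtracted spectrum and MS/MS of the largest new peak. Ions 21.982 apart identify a protonated and sodiated pair. A fragment at m/z 207.102 supports a decarboxylated conjugate. From 351 that is a loss of 144, which a search requiring the usual 162 loss would also miss. Losses of 90 and 120 suggest a carbon linkage, though proving the linkage needs NMR.

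To confirm a hit, or if nothing fits, repeat the heating with uniformly labelled 13C glucose. Products retaining one whole glucose skeleton will shift by 6.020, while unshifted peaks point to citrinin degradation promoted by the sugar.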